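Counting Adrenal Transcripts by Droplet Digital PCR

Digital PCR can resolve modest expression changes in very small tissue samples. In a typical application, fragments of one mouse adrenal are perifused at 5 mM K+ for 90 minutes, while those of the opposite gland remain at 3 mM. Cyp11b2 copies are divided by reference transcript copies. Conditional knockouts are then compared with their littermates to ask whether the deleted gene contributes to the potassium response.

A quick comparison in males could wrongly declare the gene dispensable, because even control tissue is likely to show no induction. Precise counting cannot recover a response that never occurred. Build both genotype groups from females, and require a stimulated-to-basal ratio near two in control littermates before interpreting the knockouts. Keep any male data separate. Donors customarily receive a diet below 0.02% potassium overnight, although its contribution is undetermined. Support for the sex difference is limited, so check both sexes when working on a new strain background.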